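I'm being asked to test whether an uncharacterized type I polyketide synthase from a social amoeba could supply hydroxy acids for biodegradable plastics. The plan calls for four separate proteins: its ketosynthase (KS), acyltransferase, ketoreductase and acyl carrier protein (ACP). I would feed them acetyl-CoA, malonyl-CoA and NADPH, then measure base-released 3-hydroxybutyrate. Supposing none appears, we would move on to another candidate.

I should put two carriers into the very first run, the amoeba's and *E. coli*'s. My reason is ApPKS, a duck synthase. Once its domains are separated, its own ACP takes up substrate without yielding detectable condensation product, yet the bacterial ACP yields some. I can't assume our candidate does likewise, but if so, the present plan would reject a usable catalyst.

For a fair comparison, I'll equalize the amounts bearing the phosphopantetheine arm. Radiolabeled substrates will show whether malonyl reaches each ACP and acetyl reaches the KS. If not, my first attempt will be more active acyltransferase, or charging apo-ACP directly with acyl-CoA and the transferase Sfp. I also want tubes lacking KS and tubes with its inhibitor cerulenin.

A signal confined to bacterial ACP has to vanish with a catalytic cysteine-to-alanine KS mutant before I credit our enzyme with one condensation. With no signal from either, I'll verify reduction of both acetoacetyl-ACPs, then question the KS fragment and express the whole synthase. If the amoeba's carrier gives product, I'll continue with it.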